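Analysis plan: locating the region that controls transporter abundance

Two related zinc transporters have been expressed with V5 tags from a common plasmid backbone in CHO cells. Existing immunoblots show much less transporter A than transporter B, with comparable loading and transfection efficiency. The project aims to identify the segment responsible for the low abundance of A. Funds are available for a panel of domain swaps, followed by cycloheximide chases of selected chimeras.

Chimera construction will be conditional on the gap surviving a change of vector. A common backbone can limit one coding sequence disproportionately, so immediate mapping could spend the budget explaining a difference peculiar to that plasmid. The existing controls cannot exclude this.

Both parental sequences will first be placed in a backbone with a different 5′ UTR, retaining their tags and Kozak sequences. All four combinations will be tested together in independent experiments, with at least two preparations per plasmid. Serial lysate dilutions will define the usable signal range.

We will normalize V5 signal to loading and fit:

log(signal) = experiment + protein + vector + protein × vector

The interaction is the primary quantity, because it measures the change in the A/B ratio between vectors. It will be reported with a confidence interval.

A changed ratio will be described as vector dependence. If the ratio approaches one, mapping will be suspended. If a substantial gap remains, mRNA and turnover measurements will guide the swaps. Existing evidence is too limited to predict which outcome is likelier.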